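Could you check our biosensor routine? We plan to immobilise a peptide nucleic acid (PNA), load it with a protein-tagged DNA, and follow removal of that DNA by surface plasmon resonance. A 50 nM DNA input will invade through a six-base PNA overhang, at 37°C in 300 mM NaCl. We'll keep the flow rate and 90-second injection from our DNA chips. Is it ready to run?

I would hold off, because you've changed the material while keeping the settings tailored to it. Defaults have the original material's constants built in, and they go on applying them regardless. CT software does this when it applies iodine's body-size correction to calcium, whose X-ray signature changes less with size, and so reports the wrong amount.

Your injection length is that default. It assumes DNA's displacement rate, around 10⁶ M⁻¹s⁻¹ with six or more overhang bases. I suspect most of your tagged strand will still be there when the injection ends, and you could mistake that for the protein sticking to the chip.

For PNA in solution, at your temperature and salt, each extra base keeps helping through ten, and even ten only brings the rate near 10⁵ M⁻¹s⁻¹. The need to break strong PNA–DNA pairs is probably part of the reason. Redesign with ten bases, and allow about 8 to 26 minutes for 90% removal at 50 nM. Those times aren't established for surfaces, so run an hour-long pilot injection alongside a buffer-only channel. Check that the response approaches the unloaded baseline, and take your routine injection length from that trace.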